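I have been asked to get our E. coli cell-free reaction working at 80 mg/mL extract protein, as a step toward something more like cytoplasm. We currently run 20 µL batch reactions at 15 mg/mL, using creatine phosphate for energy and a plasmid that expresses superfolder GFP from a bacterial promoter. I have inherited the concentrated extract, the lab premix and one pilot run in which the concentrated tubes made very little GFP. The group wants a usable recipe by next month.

My first instinct is to keep the premix and sweep magnesium, but that is unlikely to rescue extract this concentrated. The optimal NTP level rises with extract concentration, and leaving it unchanged can cost most of the yield. Two to three times the usual NTPs can recover much of that, even though high levels inhibit our ordinary reaction. So NTPs come first.

1. I will assay the extract's protein and calculate final mg/mL, excluding RNA.
2. I will remake the premix without NTPs. My separate stock will supply, at 1×, 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP.
3. With 80 mM creatine phosphate and 0.4 mg/mL creatine kinase, my starting point is 2× NTP and about 14 mM added magnesium. I will run 1×, 2× and 3× at both 15 and 80 mg/mL, since the dilute optimum cannot predict the concentrated one.
4. If yield is still climbing at 3×, I will continue toward 6×. Changing the energy source would mean repeating the grid.
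5. Only then will I retune magnesium, counting what the extract carries in. Each 1× adds about 3.3 mM of nucleotide that binds magnesium.
6. Concentrated extract autofluoresces, so I will run unboiled samples on SDS-PAGE and quantify the fluorescent band against purified GFP standards on the same gel.
7. I will repeat on separate days to confirm that extra NTPs help at 80 mg/mL and that the optimum is higher than at 15 mg/mL.

I should tell the group to expect something approaching our normal yield, with little gain beyond it. The mechanism is unsettled, and these numbers rest on one extract preparation method and one reporter, so my own grid decides the recipe. If they later want faster synthesis, I can dialyze through a 10 kDa membrane against about 30 volumes of stirred feed, then titrate again because dialysis lowers the NTP requirement.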